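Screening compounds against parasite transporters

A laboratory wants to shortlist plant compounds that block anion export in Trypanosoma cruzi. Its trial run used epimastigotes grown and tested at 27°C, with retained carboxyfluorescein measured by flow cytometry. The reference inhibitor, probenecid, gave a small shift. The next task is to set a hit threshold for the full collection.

A useful threshold requires well-separated controls, and the temperature that suits growth may not provide them. Probenecid can shift barely any epimastigotes at 27°C yet approaching half at 37°C. Before setting a cutoff, therefore, move loading and efflux to 37°C, retaining a 27°C arm to represent the insect host. Use roughly 7.5 mM probenecid or 600 µM indomethacin as references. Score the percentage of cells above the matched vehicle control's 95th percentile, minus that control's percentage. Verify viability and loading, and confirm the improvement in your own strain, since strains may differ.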